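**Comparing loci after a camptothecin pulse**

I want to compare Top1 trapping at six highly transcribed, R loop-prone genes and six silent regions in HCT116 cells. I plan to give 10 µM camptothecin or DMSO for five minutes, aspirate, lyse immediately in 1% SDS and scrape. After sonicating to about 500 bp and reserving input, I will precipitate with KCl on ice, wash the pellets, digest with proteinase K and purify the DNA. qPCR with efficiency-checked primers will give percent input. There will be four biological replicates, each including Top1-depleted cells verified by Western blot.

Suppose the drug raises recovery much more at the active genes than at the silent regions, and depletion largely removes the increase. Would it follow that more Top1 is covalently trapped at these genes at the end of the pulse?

Potassium-SDS precipitation recovers DNA attached to any protein that stays bound in detergent, so the first question is whether the signal belongs to Top1. Active genes carry abundant polymerase and other proteins, but SDS strips noncovalent partners, and the DMSO samples account for existing adducts. An increase that appears within five minutes of camptothecin and largely disappears on Top1 depletion is hard to assign to anything else. Depletion could alter transcription and thereby reduce some secondary adduct, but that is a strained explanation for so brief a pulse of a selective poison.

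Reversal is another concern, because trapped complexes religate quickly once the drug is removed. A wash or trypsinization would lose them, whereas aspirating and immediately adding SDS denatures the enzyme while it is still attached. The short exposure also limits proteasomal removal. Any such loss would probably be greater at transcribed genes, shrinking your contrast.

R loops and open chromatin might affect fragmentation or carryover into the pellet. However, you sonicate after denaturing the chromatin, normalize each locus to its own input and wash the pellets, and a hybrid alone offers no protein for the detergent to coat. The Top1 nick could prevent one strand from amplifying when it lies within an amplicon, but the other strand remains a template, and this would again tend to understate trapping. Five minutes is also too short for meaningful changes in copy number.

I would go ahead as planned, and I am fairly confident that the outcome you describe would mean more Top1 is covalently trapped around the assayed sites in those genes at the end of the pulse. The risk of an artefact reproducing both the drug response and the depletion response is low. Your claim concerns the amount trapped per copy of DNA, so it holds whether those genes recruit more enzyme or trap each molecule more readily, and whether or not R loops are the cause.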